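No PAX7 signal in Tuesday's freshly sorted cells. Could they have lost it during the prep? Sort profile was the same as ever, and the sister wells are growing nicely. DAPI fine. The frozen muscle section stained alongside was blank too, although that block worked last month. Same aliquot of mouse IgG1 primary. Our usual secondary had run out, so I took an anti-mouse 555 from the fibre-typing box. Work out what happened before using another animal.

My best bet is the borrowed secondary. Fibre-typing antibodies are usually isotype-specific, and an anti-IgG2b or anti-IgM 555 won't recognise my IgG1 primary. The blank section points the same way, since it never went through the prep and that block worked last month. Freshly sorted satellite cells shouldn't lose all their PAX7 in a few hours, and the normal sort and healthy sister wells give me no reason to suspect them.

First I'll read the full label on the tube. If it says IgG2b, IgG2a or IgM, that's the explanation, and I need an anti-mouse IgG1. A general anti-mouse IgG (H+L) would do for the cells, though it gives more background from endogenous IgG on sections.

Tuesday's samples may be recoverable, because the primary should still be bound. I'll soak off any coverslips in PBS, wash, reblock and add the right secondary at about 1:500 for an hour at room temperature. Nuclear signal would settle it. If it's faint, I'll repeat the primary overnight at 4°C and follow with secondary again.

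If the tube turns out to be anti-IgG1 or H+L, it may have degraded, or I may have imaged with the wrong settings. An old fibre-typing slide with good 555 signal will check the microscope. After that, the suspects are a deteriorated primary aliquot or a slip in a shared step, such as permeabilisation. I can separate these on spare sections by crossing old and fresh primary with borrowed and new secondary, plus a no-primary control, using fresh buffers and last month's fixation and retrieval. If every combination works, the fault was in Tuesday's run.

None of this needs another animal. I'll fix a sister well now as a backup, bearing in mind that PAX7 falls as cultures differentiate, and write the required isotype on the primary's box.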